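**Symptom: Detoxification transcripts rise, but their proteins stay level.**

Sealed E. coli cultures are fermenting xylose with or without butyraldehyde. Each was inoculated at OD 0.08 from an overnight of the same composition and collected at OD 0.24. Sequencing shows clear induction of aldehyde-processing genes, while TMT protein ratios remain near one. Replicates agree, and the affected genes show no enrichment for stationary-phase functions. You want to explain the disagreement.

**Possible cause:** The control may have arrived already loaded with these enzymes. Untreated overnights can build up acetaldehyde and induce them more strongly than treated overnights that have cleared their aldehyde. With a third of the biomass inherited, this can conceal new synthesis. Neither matching preculture media nor the enrichment result excludes it.

**Check:** The evidence for this mechanism is indirect, so assay both inocula separately. Express their enzyme levels, T for treated and C for control, relative to steadily growing controls. For stable proteins and a constant mRNA ratio r, expect [fT + (1 − f)r] / [fC + (1 − f)], where f is starting OD over harvest OD. Look for plentiful control protein alongside little mRNA, and allow for TMT ratio compression.

**Remedy:** Repeat with exponential precultures, allowing at least log2[(C − 1)/0.1] doublings after stationary phase, or about eight for C = 20. Until then, report the mismatch with its 1.6 doublings and mention possible carryover.

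**If unresolved:** Consider post-transcriptional regulation when the gap outlasts dilution, the protein is unstable, or the inocula cannot account for it.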